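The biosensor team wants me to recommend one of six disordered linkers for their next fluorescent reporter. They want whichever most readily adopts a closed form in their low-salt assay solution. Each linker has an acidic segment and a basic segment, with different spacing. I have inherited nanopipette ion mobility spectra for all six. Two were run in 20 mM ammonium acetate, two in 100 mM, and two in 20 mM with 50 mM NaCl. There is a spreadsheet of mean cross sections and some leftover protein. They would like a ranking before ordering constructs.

Sorting the spreadsheet could rank the buffers instead of the linkers. These chains can close through attraction between their charged segments, and dissolved ions screen it. More salt should mean more extended, higher-charge ions, with little offset from sodium adducts. Shifts of a tenth or so in mean cross section are plausible, which could easily reorder similar linkers.

I will first map each sequence's charges to see which are likely to respond. Then I need I = ½Σcᵢzᵢ², summing concentration times squared charge over all ions, including ammonium and acetate. The inherited conditions come to 20, 100 and 70 mM, so four candidates were probably at a disadvantage.

The essential step is to remeasure all six in one solution of low ionic strength. I will use 20 mM ammonium acetate without NaCl, provided they stay soluble. If the assay uses Tris or phosphate, I will test that buffer separately, because matching ionic strength does not match buffer chemistry.

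Emitter size and gentle source settings will stay fixed. For every charge state, I will scale the cross section distribution to unit area and weight it by its share of the spectral intensity. The sum gives me a mean and a compact fraction to compare across replicates, allowing for any differences in chain mass. One charge state alone would conceal population moving elsewhere. For any follow-up unfolding, I will take an intense, low-charge ion with compact mobility.

My expectation rests on evidence from one disordered protein, and a linker dominated by like-charge repulsion or metal binding might do the opposite. I will add salt back to check the direction, compare cross sections across adduct counts, and confirm that a folded control of similar mass does not expand. Because sprayed ions are kinetically trapped, my ranking will be relative. If material allows, I will check the leading two by NMR diffusion in the assay solution before anyone orders constructs.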